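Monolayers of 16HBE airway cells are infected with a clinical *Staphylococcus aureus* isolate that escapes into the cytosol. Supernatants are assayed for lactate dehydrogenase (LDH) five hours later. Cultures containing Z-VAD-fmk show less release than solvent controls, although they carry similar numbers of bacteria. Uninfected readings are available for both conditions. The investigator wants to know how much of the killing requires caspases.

After subtracting uninfected readings, let L be LDH release. Protection is P = 1 − L(drug)/L(vehicle).

Equating P with caspase dependence assumes that the drug changes nothing else. Yet it also inhibits purified staphopain A, a bacterial protease promoting apoptosis-like death. In a simple model, caspase inhibition leaves a fraction c of lysis and staphopain inhibition leaves a fraction s. Then P = 1 − cs, and one measurement cannot determine both. Because staphopain drives most early lysis, s could be small, although its value inside cells is unknown. Bacterial numbers cannot reveal it, since early growth does not need the enzyme.

Removing staphopain A fixes s at 1. Therefore, measure P with wild-type, deficient and complemented strains, sampling until mutant lysis is well above background. Positive P in the mutant implies another target. Zero P remains ambiguous, because deletion may also remove the trigger for caspases.

To examine c independently, knock out caspases, and image whether activation precedes rupture in unedited cells. Until then, report P only as drug protection.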